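Dear colleague,

Anyone studying nerves would assume that if removing two ion channels leaves a response intact, those channels hardly matter. Yet mouse nerves need exactly two such channels to release a peptide in 10 mM lidocaine. At 30 mM, another mechanism joins in and the knockouts respond well. The conditions of a test can provide a way around the very thing being tested.

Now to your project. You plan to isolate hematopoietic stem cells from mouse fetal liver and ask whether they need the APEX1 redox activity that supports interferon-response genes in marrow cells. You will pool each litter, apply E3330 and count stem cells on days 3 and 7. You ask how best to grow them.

You will also disable one mechanism and see only the final response. Your drug is the knockout, and your medium could be the strong lidocaine, letting other signals sustain growth. You might then announce that fetal cells are independent of a pathway they actually use.

With marrow cells, albumin-containing media such as SFEM stimulate differentiation and inflammatory cytokine release, and can conceal needs linked to basal interferon signaling. The cytokines probably compensate, and extra inhibitor does not expose the defect. I can only suspect the same of fetal cells.

Whereas the nerve experiment needs a lower dose, yours needs a second medium. Divide each litter between SFEM and albumin-free medium with 0.1% polyvinyl alcohol (PVA), giving each a vehicle control. Confirm that PVA supports growth and keeps cytokines low, then titrate E3330 around 5 µM. Compare absolute stem cell counts, and withhold any claim of independence until you have the PVA result.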